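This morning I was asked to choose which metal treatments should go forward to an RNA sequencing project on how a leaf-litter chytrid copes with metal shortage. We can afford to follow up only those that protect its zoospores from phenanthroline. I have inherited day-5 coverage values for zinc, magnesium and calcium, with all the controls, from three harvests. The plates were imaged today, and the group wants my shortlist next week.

My shortlist depends on what low coverage means. It could reflect dead spores or living ones held in arrest, so ranking today's numbers might eliminate the very metal that keeps them alive.

I need to see what happens once the phenanthroline is gone. Today I will put every well into fresh medium without either additive and make sure the spores are still there. The chelator-only wells get the same exchange, or I could credit a metal for recovery caused by washing. On day 9 I will reuse the imaging settings and look for real sporangia, since precipitate also adds area.

For each metal and date, my score is coverage with metal and chelator minus coverage with chelator alone. I will test it using a beta mixed model with metal, chelator, time and their interactions, random effects for wells within harvests, and correction for multiple comparisons.

A metal that helps only by day 9 stays on the shortlist, labelled as preserving recovery. Support for that pattern is slim across species, so I must see it in ours. If nothing regrows, I will repeat with milder exposure before choosing. Even a clear winner might merely be binding the phenanthroline.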